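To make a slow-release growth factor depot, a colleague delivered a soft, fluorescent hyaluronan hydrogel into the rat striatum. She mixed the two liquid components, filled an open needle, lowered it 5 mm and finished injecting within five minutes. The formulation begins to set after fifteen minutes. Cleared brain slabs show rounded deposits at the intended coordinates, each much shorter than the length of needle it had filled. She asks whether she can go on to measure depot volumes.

She can go ahead, and the injection needs no change. Shortening signals trouble when a soft implant already has an internal layout, such as a column of aligned axons. Tissue pushing into the needle on its way down can crush that layout, and a tear-open sheath is then worth the larger track. Her material is still liquid when it leaves the needle. It takes its shape in the brain, so its former length in the bore has no bearing on success.

She should image each entire deposit with constant settings, segment it using one threshold rule, and multiply the voxel count by the calibrated voxel volume. Any material that has run back along the track should be recorded separately. Clearing can swell or shrink both brain and hydrogel, so she should process all slabs alike and measure some deposits before and after clearing.

She can then report volume and distance from the target for each rat. In further surgeries, she should keep timing from the moment of mixing and discard any batch that has started to thicken.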